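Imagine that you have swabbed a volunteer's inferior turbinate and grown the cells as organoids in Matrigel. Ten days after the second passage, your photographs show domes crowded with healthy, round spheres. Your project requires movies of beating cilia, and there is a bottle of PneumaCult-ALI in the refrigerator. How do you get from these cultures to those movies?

Most of you would change straight to differentiation medium, as lung protocols do. But lung organoids are already hollow, whereas nasal ones mostly stay solid. In Matrigel, cilia point inward, so a solid ball probably has nowhere to put them. You could finish differentiation and see hardly a flicker.

So make the space first. Give four days of Advanced DMEM/F-12 containing just HEPES, GlutaMAX and penicillin/streptomycin, each at 1%, with one change halfway. Leave out every growth factor and inhibitor, even DAPT. Then photograph again. You want more hollow organoids and wider cavities than you started with.

Now bring in complete PneumaCult-ALI, with its supplements, heparin, hydrocortisone and 10 µM DAPT, and feed on alternate days. Six to ten days later, look along the luminal edges at 400× for dense beating. Count what fraction of all the organoids beat.

This advice rests on one laboratory's qualitative observations, and experience elsewhere is mixed. Switch a spare well directly, and see whether the extra step helps in your hands.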